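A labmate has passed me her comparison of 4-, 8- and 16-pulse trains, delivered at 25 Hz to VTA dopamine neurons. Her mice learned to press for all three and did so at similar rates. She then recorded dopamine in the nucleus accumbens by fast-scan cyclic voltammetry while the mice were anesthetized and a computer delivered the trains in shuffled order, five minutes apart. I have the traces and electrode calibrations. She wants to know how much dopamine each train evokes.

The standard approach is to average the response to each train and compare, which can mislead when that response is pressing on a continuously available lever. Mice may reach their fastest pace for even a small train, leaving a larger one no room to score higher. To compare reinforcement, I would insert about a second of lockout after the light ends and verify that interval in our boxes, because it does not hold in every lab.

Her question, however, concerns dopamine concentration, and the computer delivered these trains to anesthetized animals. Pressing speed played no part in either the delivery or the measurement. The ordinary comparison is appropriate, and no new sessions are needed.

I will subtract the background, convert current to concentration with each electrode's calibration, and measure the peak and area of each transient. Then I will average repeats for each mouse and compare pulse counts within animals. I will report the result as evoked dopamine under anesthesia, with each mouse's values shown.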